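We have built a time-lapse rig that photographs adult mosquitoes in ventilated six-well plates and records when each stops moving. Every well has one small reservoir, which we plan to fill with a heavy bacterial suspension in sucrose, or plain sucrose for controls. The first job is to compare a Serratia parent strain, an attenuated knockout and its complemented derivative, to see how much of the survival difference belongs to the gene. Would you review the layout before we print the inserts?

Print two reservoirs per well, spaced so that liquid cannot creep between them. With only heavy suspension available, your camera would time deaths caused partly by water restriction. Plain sucrose hydrates the controls, so they would reveal nothing. An attenuated strain's hosts can lose a week or more this way, against a few days for the parent's, which would understate the gene's contribution.

Put the assigned sugar in the first reservoir and renew it on a common schedule. In half the plates for each strain and the control, keep sterile water in the second, replacing it daily. Leave it empty in the others, using the same batch of adults. If camera space is tight, keep the watered plates.

Culture about six guts per group from spare plates at 24 to 48 hours and once later, to see whether water reduces bacterial load.

For each treatment, subtract the unwatered median survival from the watered median. Test the strain-by-water interaction, allowing for plate and batch, and show both conditions. The effect's size in such small chambers is unknown, and this comparison will measure it.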